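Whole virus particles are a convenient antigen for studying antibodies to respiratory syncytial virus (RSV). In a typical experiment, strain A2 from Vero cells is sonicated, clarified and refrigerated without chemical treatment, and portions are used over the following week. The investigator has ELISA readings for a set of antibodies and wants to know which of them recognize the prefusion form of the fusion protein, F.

Untreated virus does not stay native, because F refolds spontaneously and irreversibly. Prefusion F can be scarce after sonication and almost gone after three days at 4 °C, so prefusion-specific antibodies look negative. Instead, harvest around 60 hours after infection, scrape and clarify cold without sonicating, and use the virus that day. For storage, fix it fresh in about 0.05% formaldehyde for 12–24 hours at room temperature. Much less permits decay, and much more destroys binding. These figures come from one laboratory, so check your preparation with AM22, which requires prefusion F, and motavizumab, which binds both conformations.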